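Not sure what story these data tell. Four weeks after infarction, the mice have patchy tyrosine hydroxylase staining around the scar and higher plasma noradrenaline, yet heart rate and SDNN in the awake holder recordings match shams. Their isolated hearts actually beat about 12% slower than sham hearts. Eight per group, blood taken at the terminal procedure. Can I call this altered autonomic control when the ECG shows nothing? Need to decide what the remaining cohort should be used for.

You can say the data suggest altered autonomic control. A normal rate in vivo despite a slower isolated heart fits extra sympathetic drive, or less vagal restraint, compensating for a slower pacemaker. However, holder stress could hide ECG differences, terminal noradrenaline depends on sampling conditions, and staining around the scar says little about the sinus node.

If these are C57BL/6 mice, SDNN under restraint may already be too low to fall much. This varies between laboratories, so check whether sham SDNN is already near its value under double blockade.

- Use the remaining cohort for autonomic blockade, giving atropine and propranolol (starting around 1 mg/kg each, intraperitoneally) separately and together, ideally with telemetry.
- A larger fall in heart rate after propranolol would support sympathetic compensation, while a smaller rise after atropine would suggest vagal withdrawal.
- A lower rate under double blockade would confirm intrinsic slowing. If rates match, check perfusion temperature and pressure in the isolated hearts and claim only altered innervation.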